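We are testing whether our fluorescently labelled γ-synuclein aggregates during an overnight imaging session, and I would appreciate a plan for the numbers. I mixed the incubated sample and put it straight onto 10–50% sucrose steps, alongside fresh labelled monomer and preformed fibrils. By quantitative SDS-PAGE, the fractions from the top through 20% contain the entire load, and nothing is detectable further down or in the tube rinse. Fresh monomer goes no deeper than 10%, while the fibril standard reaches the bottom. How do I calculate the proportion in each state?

Calculate the proportions directly from the gradient you already have. A preliminary spin to remove fibrils is needed when a sample puts protein into 40–50% sucrose or a pellet, because dense oligomers and fibrils can then be mistaken for each other. Your whole load was recovered well above that region, and the standard shows that fibrils would have reached it.

Multiply the concentration of each fraction by its volume. Call the summed amount from the top through 10% sucrose A, and call the amount in the 20% layer B. Monomer is then 100 × A/(A + B) percent, and light oligomer is 100 × B/(A + B) percent. Report that no fibrils or dense oligomers were detected, and quote your detection limit and recovery.

Bear in mind that tiny or short-lived assemblies can run with the fresh protein, so the monomer figure means protein that sediments like monomer. Keep collecting the deep fractions if you try longer sessions or another label. For the present sample, no further centrifugation is needed.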